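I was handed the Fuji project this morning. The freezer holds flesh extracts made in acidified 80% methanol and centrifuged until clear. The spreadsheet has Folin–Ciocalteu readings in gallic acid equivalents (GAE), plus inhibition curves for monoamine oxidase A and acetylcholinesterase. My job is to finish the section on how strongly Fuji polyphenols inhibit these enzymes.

Can I credit polyphenols just because the axis says GAE? Only if nothing else in the tube is active. I'd like to assume the methanol removed the protein, but apple thaumatin-like protein survives this treatment, at perhaps a few tenths of a milligram per gram of flesh. That fraction inhibits both my enzymes. So the real job is to separate it and see what activity remains.

First I'll run extract equivalent to 20–35 mg of flesh on reducing 15% SDS-PAGE, beside plain sample buffer, and stain with Coomassie. I should look near 33 kDa, although the predicted mass is about 26. Naming the band will take mass spectrometry.

I'll pair the Folin readings with Bradford measurements. Polyphenols disturb Bradford, so band intensity will be my cross-check.

The separation must leave the protein folded. I'll put 1 mL on a 120 mL Superdex 75 column at 1 mL/min in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl, watching 280 nm. Protein should appear around 0.6 column volumes. I mustn't stop at one volume, since polyphenols cling and emerge around 0.9 and 1.3. I'll release the last pool with 1 mL of 1 M NaOH and neutralise it immediately to limit degradation.

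Each polyphenol pool then needs a gel showing that the band is gone, and a new GAE value. After that I can assay crude extract, protein and pools against matched buffer blanks, giving protein potency in protein units and polyphenol potency in GAE.

Crude IC50 × moles of protein per mole of GAE ÷ protein IC50 will approximate the protein's share. I won't use it as a correction, because the effects may not add.

The evidence is in vitro and from one cultivar, so my extracts could differ. I also can't exclude polyphenols riding on the protein, and the section should say so.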